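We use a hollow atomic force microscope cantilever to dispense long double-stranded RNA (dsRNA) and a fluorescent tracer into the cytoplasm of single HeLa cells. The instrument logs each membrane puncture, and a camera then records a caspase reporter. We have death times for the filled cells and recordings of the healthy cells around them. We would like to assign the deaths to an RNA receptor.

The usual approach is to shortlist only cytosolic receptors, but this confuses where RNA is deposited with where it is detected. Healthy bystanders argue against spillage while revealing nothing about a filled cell's own endosomes.

Consider how a death time arises. Endosomal TLR3 signals through TRIF to caspase 8, which cFLIP holds in check. Because cFLIP is short-lived, it drains away when PKR stops translation. A nearly harmless signal then becomes lethal. In HeLa, expect little death from TLR3 alone, about half from PKR alone, and almost complete death from both. Four tests follow from this.

1. If two inputs contribute, removing one may only slow or reduce death. Track wild-type, PKR knockout, TRIF knockout and double knockout cells from 3 to 24 hours, with MAVS knockouts to test the RIG-I/MDA5 route. TRIF loss should protect partly, and double loss fully.

2. If one input is endosomal, it should need acidification despite the cantilever. Pretreat for six hours with 20 µM chloroquine or, separately, 20 mM ammonium chloride. Stain G3BP1 and TIAR to check that PKR still induces stress granules.

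3. If the inputs cooperate, they must be tested together. Add 5 µg/ml poly I:C to the medium, expecting nuclear IRF-3 without granules. Activate gyrase B–PKR in PKR knockouts with 10 nM coumermycin, including a kinase-dead control and higher doses to confirm a plateau. Then combine the stimuli. Independent killing predicts surviving fractions of S(both) = S(PKR) × S(TLR3). Lower survival suggests synergy, which should vanish without TRIF.

4. If cFLIP connects them, blots should show both isoforms falling as cleaved caspase 8 appears. Cycloheximide or cFLIP knockdown should sensitise cells to external poly I:C, and extra cFLIP should partly rescue the combination.

TRIF deletion and nonspecific drugs only implicate TLR3, so delete the receptor too. How dispensed RNA would enter endosomes is unknown. Pending these tests, conclude only that cytoplasmic delivery caused apoptosis.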